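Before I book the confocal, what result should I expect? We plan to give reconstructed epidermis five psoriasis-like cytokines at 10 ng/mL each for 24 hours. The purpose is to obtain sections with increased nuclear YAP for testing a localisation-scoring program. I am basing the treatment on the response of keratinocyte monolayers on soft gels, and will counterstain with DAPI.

Carrying a prediction from one cell layer to many can fail when the signal depends on how cells are anchored. That is a possible reason why these cytokines raise myosin light chain phosphorylation in monolayers but lower it in epidermis, and the drop may well happen in your sections.

Your program, though, only needs YAP to move, and its nuclear share increases in both models despite their opposite myosin responses. Expect more nuclear YAP than in untreated tissue, and go ahead. Outline nuclei with DAPI, subtract background, and divide mean nuclear YAP intensity by that of the adjacent cytoplasm.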